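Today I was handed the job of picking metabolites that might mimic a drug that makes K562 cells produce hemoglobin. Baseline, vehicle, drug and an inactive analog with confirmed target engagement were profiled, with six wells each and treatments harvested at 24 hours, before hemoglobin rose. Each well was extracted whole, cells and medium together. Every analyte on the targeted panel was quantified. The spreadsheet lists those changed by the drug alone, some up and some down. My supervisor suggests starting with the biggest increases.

Do the decreases deserve an equal claim on my plates? They would if these were washed cell pellets. A cell can export a signal fast enough to lower its own content, and the released material can be too dilute to make the medium's peak table. Then I would keep both directions and go through the raw medium files without a threshold.

But these wells were extracted whole. A molecule that moved from cell to medium still ended up in the same tube, so export alone cannot have lowered its measurement. A decrease means that the culture as a whole holds less of it. There is no separate medium signal to recover. Since I am looking for something to add, the increases are the sensible place to start. The sheet is already restricted to changes that the analog does not share, so I will follow my supervisor's suggestion.

First, I will make the routine check that medium ingredients and changes shared with vehicle have been removed.

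Second, I will sort the significant increases by size and inspect the leading peaks for clean integration and agreement among replicates.

Third, I will order those exact molecules and confirm their identities against the standards. A cheaper relative might behave differently, so I will not substitute one near the top of the list.

Fourth, I will add each to fresh K562 cultures over a range of doses, alongside vehicle and the drug, and measure hemoglobin and viability at our usual endpoint. The ranking only sets the order of testing, and this assay decides what counts as a hit.

Finally, I will compare any hit with its structural neighbors and breakdown products. If we want to say that the drug boosts its production, I will measure the biosynthetic enzyme and trace each labeled building block, because slower consumption could also raise the total.

I can prepare the order this afternoon.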